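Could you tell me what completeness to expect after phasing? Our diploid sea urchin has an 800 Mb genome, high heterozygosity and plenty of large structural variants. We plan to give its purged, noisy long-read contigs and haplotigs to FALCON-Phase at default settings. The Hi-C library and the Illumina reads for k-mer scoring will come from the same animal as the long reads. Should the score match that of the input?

A mismatch between individuals would normally be my first concern, but you are using one animal throughout.

I would look instead at the stage that tidies the input by a rule of fit. A rule like that can reject wanted material along with the rubbish, and the remainder gives no sign of it. Marine biologists meet this when a cartridge intended to stop large plankton also removes bacteria far smaller than its rating, probably because they lodge in its fibres.

Your rule is alignment to the primary, and the wanted material is sequence belonging to just one haplotype. So expect completeness to fall, and the haplotypes to look more alike than they are. I can't predict how far, but losses can reach tens of megabases.

The reason is that FALCON-Phase cuts each haplotig to its aligned span during mincing. Edit the script that turns alignments into placements, setting every placed haplotig's start to zero and its end to its full length. Run Merqury on the input and then on both phases together. With the edit, the peak of missing k-mers at half the homozygous depth should hardly grow. When you compare haplotypes, align the unzip-style haplotigs to the phased primaries.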